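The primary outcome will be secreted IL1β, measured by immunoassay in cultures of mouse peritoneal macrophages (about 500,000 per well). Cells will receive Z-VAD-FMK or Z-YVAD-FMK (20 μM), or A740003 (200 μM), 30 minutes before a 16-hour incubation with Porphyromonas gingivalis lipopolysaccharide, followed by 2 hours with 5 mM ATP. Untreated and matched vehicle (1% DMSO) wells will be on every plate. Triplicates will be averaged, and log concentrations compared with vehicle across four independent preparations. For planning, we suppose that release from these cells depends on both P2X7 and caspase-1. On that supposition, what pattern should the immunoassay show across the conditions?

The macrophage meets inhibitor first, then spends 16 hours sensing lipopolysaccharide and accumulating pro-IL1β, little of which leaves. Within minutes of ATP addition, P2X7 opens, potassium escapes, and caspase-1 is activated to cleave and release the cytokine. Inhibitor left in the well can intercept this sequence.

The cell must still be alive when ATP arrives. Z-VAD-FMK also blocks caspase-8, which can send a stimulated macrophage into necroptosis and spill precursor that some immunoassays detect. However, P. gingivalis lipopolysaccharide is a weak stimulus for the TLR4–TRIF route that chiefly drives this, and spilled precursor would have to give a signal rivalling full ATP-induced release to erase the inhibition. Z-YVAD-FMK largely spares caspase-8. A740003 at 200 μM far exceeds its blocking concentration, so some toxicity is possible, but death would add to a fall already predicted. LDH measured before ATP would help attribute that fall. The 1% DMSO is matched by the vehicle wells.

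On the stated supposition, IL1β should be near background in unstimulated wells, high after lipopolysaccharide and ATP with or without vehicle, and markedly below vehicle with each of the three inhibitors. All three log differences should be negative, although suppression need not be complete or equal, particularly with Z-VAD-FMK.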